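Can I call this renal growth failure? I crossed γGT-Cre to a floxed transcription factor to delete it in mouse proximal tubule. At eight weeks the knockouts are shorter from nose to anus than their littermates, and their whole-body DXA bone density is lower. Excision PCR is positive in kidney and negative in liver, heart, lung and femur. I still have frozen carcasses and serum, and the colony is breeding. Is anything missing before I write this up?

**Best answer:** Test the spine first. γGT-Cre can recombine there while the femur stays negative. Vertebrae come from somites and limb bones from lateral plate mesoderm, and even brief embryonic Cre activity leaves permanent deletion. Wedged or fused vertebrae could shorten your mice and push DXA values either way.

Radiograph the carcasses, including normal-looking ones, score new litters for curly tails, and report malformations by genotype. Then run excision PCR on lumbosacral vertebrae, spinal cord and tail vertebrae separately in several knockouts, including any deformed animals. Add ear to screen for germline deletion.

If the spine is positive, both of your readouts are potentially confounded. Report femur length and density separately, with serum minerals and hormones, because changes in an unrecombined bone are better evidence of a systemic effect. An independent proximal tubule driver can then test the attribution.

The evidence for this problem is thin, and excision may be harmless if the cells never use your gene. A Cre reporter cross with expression staining will let you check.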